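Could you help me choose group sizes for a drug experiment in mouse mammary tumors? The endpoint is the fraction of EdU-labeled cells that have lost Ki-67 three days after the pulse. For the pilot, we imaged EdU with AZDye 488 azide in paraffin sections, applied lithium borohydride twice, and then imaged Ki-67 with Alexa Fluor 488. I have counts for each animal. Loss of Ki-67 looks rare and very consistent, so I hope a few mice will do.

The pilot needs remeasuring before it can support a power calculation. Unlike the antibody dye, clicked AZDye 488 survives both treatments, so your Ki-67 image includes EdU. That pushes apparent loss toward zero in every mouse and can hide the variation between animals.

First, take adjacent sections and detect Ki-67 in far red, leaving green to EdU. If you only have the green antibody, image it before clicking, bleach it (1 mg/mL lithium borohydride, 15 minutes), and check that it has disappeared. The click will work normally afterward.

Next, include a section without Ki-67 antibody to estimate false positives among labeled nuclei. Evidence for this carryover is qualitative, so there is no established factor for correcting your old counts. Reimaging a clicked section straight after bleaching will show it in your tumors.

Finally, recalculate each animal's Ki-67-negative fraction among EdU-positive cells. For 80% power at two-sided 5% significance, start from roughly 16 × (SD / difference sought)² mice per group, using the new between-animal SD, and refine small estimates with a t-based calculation.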